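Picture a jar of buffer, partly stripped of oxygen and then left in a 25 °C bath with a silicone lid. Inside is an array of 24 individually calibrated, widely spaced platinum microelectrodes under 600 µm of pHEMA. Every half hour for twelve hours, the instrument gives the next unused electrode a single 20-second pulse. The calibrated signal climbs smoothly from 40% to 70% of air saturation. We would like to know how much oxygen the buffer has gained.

Now, when should a climbing signal from this kind of sensor make you hesitate? It should when the same electrode has been pulsed over and over beneath its thick gel. Hundreds of pulses can raise the current by tens of percent while oxygen stays put, and waiting for oxygen to diffuse back between them does not prevent it. In that case, you would have to restrict how many readings each electrode takes.

But look at how our jar was sampled. Every point came from a different electrode, pulsed once during the run. The electrode read at hour twelve had no more pulses behind it than the one read first. There is no accumulating history to produce this trend.

So we read the data in the ordinary way. Subtract 40 from 70, and the buffer has gained 30 percentage points of air saturation. Multiply 0.30 by the air-saturated oxygen concentration for that buffer at 25 °C to get the concentration change, and then by the liquid volume to get the amount. The schedule can stay as it is.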